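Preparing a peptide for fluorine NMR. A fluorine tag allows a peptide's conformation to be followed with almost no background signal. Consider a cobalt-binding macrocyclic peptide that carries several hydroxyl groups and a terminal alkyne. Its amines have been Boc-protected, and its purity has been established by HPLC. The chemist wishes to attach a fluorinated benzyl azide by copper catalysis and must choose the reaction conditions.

Metal-binding peptides retain many potential donor groups after amine protection. These can probably sequester catalytic copper, and ligand-free coupling may yield nothing. Therefore, include a ligand from the start. Reasonable trial amounts are 0.2 equivalents each of premixed copper(I) iodide and 2,2′-bipyridine, with 0.4 of sodium ascorbate and two of azide, using 8 mM peptide in DMF under argon. Look for the combined mass by LC-MS after two hours. Because evidence is sparse and inconsistent between laboratories, verify the benefit in small reactions with and without bipyridine.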